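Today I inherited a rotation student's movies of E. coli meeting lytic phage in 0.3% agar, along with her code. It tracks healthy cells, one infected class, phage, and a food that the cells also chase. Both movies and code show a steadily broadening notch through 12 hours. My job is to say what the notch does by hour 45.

That agreement cannot settle it. Unused attractant in the notch can turn its shoulders inward until they join, leaving a confined infection riding the front. The movies stop too soon to show this, and both simplifications in the code suppress it.

I will give food and attractant their own equations and replace the infected class with L ≈ 1/CV² consecutive stages, where CV is latency's standard deviation divided by its mean. A CV of 0.2 means 25 stages. Then I will check predicted outlines against a two-day movie of an oil-covered 24-cm plate, since closure is not guaranteed.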